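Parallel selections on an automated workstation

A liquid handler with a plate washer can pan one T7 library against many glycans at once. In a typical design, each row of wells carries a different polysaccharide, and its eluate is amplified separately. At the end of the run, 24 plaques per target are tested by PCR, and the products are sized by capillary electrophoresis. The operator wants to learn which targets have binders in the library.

Program the number of cycles for the rarest clone worth recovering. Automation makes washing reproducible, but carbohydrate binding remains weak, and a full cycle may enrich a binder only about 15-fold. A three-cycle program then reveals clones that began near one in 10,000 while missing most of those at one in a million or below. Targets with only rare binders are wrongly scored as negative.

For starting fraction s, desired fraction t, and net enrichment E, the cycle count is log[t(1−s)/(s(1−t))]/log(E). With t = 0.1 and s = 10⁻⁸, an E of 10 to 15 calls for six or seven cycles, making eight a sensible setting. Retain a sample from every cycle, sequence products of recurring size, and confirm binding with purified protein.

Little evidence exists on how well this range transfers between ligands or instruments. Reserve control wells for a known binder diluted in insertless phage, and estimate E from the rise in its odds per cycle. A higher value, or a deep-sequencing readout, can justify a shorter program.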